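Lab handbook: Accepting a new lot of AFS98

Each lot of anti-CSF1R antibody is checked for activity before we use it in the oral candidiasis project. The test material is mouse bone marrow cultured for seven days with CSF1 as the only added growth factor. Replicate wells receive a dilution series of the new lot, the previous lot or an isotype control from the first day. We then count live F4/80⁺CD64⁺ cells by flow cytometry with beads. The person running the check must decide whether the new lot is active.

Use macrophage yield as the readout, following these steps.

1. Confirm what was sampled. Macrophage counts mislead in acutely infected tongue, where a few days of blockade removes CD64-high Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like cells near control levels. These wells contain marrow grown in CSF1, so macrophage production depends on the targeted receptor and the ordinary reading holds.
2. Check the isotype wells first. They should contain abundant healthy macrophages, because a failed culture cannot reveal inhibition.
3. Harvest floating and adherent cells in the same way from every well, because uneven detachment can imitate cell loss.
4. Convert live F4/80⁺CD64⁺ events to absolute numbers with the beads, then divide by the matching isotype count. Percentages alone can stay high when few cells survive.
5. Plot relative yield against antibody concentration for both lots, since a single saturating dose can conceal weak activity.
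6. Accept the new lot if it suppresses yield comparably to the old one. If only the old lot works, repeat with fresh dilutions to exclude a pipetting error, and reject the new lot if it fails again.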